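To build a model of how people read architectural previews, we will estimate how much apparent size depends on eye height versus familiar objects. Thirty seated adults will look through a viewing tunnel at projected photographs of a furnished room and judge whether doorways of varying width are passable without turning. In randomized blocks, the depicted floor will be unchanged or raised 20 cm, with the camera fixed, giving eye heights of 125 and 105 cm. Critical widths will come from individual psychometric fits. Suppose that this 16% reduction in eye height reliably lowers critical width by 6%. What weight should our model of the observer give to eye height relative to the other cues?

I'll start with what pure eye-height scaling predicts. The horizon cuts the doorway at eye level, so its width is optically specified in units of eye height. If observers assume that unit is unchanged when it drops from 125 to 105 cm, doorways look about 19% wider and critical width falls by 16%. The observed 6% goes in the right direction, and dividing gives about 0.38, or 0.36 in logarithms.

Can I call that a cue weight? Randomized blocks make order an unlikely explanation, the tunnel limits competing information from the laboratory, and a constant proportional safety margin for the shoulders cancels in the ratio. So I accept it as the sensitivity of these judgments to the floor manipulation.

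To make it a weight, however, I need the eye-height estimate of size to have shifted by the full amount while everything else stayed fixed. I only know that the depicted geometry shifted. If observers partly see that the floor is higher, from its junction with the walls or from the furniture, they can revise their assumed height above it. Someone relying entirely on eye height, but registering about 12 of the 20 cm, would show roughly this 6% effect. So would someone who missed the rise completely and gave eye height a weight near 0.38. Those are very different observers, and these data cannot separate them.

Nor can I assign the remaining 0.62 to familiar objects, since their size was never varied independently. With the camera fixed, a criterion based on the doorway's width on the screen would also resist the manipulation.

Entering 0.38 as the relative weight therefore risks understating eye height and crediting furniture with an influence nobody measured. I would leave the weight unidentified and require the model only to reproduce a gain of about 0.38 for this display. Before fixing it, I would measure perceived eye height above the depicted floor in both conditions and vary furniture scale independently.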